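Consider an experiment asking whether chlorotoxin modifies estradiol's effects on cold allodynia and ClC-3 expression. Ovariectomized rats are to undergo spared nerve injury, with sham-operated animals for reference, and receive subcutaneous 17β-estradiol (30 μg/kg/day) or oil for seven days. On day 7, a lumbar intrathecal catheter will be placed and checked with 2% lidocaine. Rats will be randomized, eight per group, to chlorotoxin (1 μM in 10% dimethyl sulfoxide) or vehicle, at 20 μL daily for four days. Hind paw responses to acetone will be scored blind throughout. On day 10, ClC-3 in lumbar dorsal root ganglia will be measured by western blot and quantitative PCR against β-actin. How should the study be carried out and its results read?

The question is an interaction, so I need all four injured groups: oil or estradiol, each with vehicle or chlorotoxin, alongside the shams.

I first notice the timing. Estradiol ends on day 7 and largely clears within a day or two, although the oil depot and transcriptional effects last longer. Its benefit could fade by day 10, but the estradiol plus vehicle group will show that, so fading needn't be mistaken for reversal by chlorotoxin.

Could fresh catheter surgery, lidocaine or 10% DMSO distort the scores? Lidocaine block resolves within roughly an hour, the DMSO is diluted in cerebrospinal fluid, and all groups share these exposures. They would need to push responses to a floor or ceiling to spoil the comparison, which seems unlikely in neurologically intact rats.

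What concerns me more is treating chlorotoxin as a selective ClC-3 blocker. Direct channel block is doubtful, and it has other binding partners, including MMP-2 and neuropilin-1, both relevant to pain. That limits the mechanism I can claim, but leaves the stated drug question answerable.

I would randomize within each hormone group, score before catheter placement and again after recovery from anaesthesia and lidocaine, exclude rats with motor deficits, match DMSO and flush volumes, and collect ipsilateral L4 to L6 ganglia, checking β-actin against total protein. Then I would test whether the estradiol versus oil difference changes with chlorotoxin. If it shrinks while persisting with vehicle, chlorotoxin opposes estradiol's effect. Parallel ClC-3 changes would be consistent with the channel's involvement, but establishing that would require a knockdown.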